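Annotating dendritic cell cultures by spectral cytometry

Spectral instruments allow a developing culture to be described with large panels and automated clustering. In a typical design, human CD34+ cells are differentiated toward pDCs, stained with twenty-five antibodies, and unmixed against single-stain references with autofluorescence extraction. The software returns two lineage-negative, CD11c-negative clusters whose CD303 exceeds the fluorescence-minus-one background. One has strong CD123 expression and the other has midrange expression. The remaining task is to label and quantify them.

Unmixing identifies which dye is on a cell, but cannot establish why it is there. Midrange CD123 cells may carry nonspecifically bound CD303 antibody, probably on CD64, despite ordinary Fc blocking. Controls omitting that antibody miss the problem, and clustering treats the signal as expression.

The decisive control pairs human IgG with an Fc blocker such as TruStain FcX. Run it beside each reagent alone, the customary block and unblocked cells. Cyanine tandems also warrant IgG with monocyte blocker. Preincubate for 15 minutes at room temperature using 2.5 µL of each in 50 µL total, adjusting IgG by titration, and add the panel without washing.

Define the live populations without using CD303, then compare their CD303 intensity and positive fraction across tubes. Keep the treatment that best removes midrange signal while preserving it on CD123-high cells, and quantify the latter as pDCs. Label a cluster that loses staining CD123-intermediate CD303-negative. Persistent staining requires confirmation by CLEC4C mRNA in sorted cells.

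Few conjugates have been examined, so each panel needs its own check.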